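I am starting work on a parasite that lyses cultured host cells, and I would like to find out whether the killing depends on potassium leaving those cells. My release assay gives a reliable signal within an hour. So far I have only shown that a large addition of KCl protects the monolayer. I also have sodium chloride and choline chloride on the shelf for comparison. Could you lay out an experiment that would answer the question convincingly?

Build the experiment around a full concentration series for every salt. Your comparison salts may be active: at 50 mM they can prevent most amoebic killing, making KCl look unremarkable even when it is several times more potent.

1. Record the potassium already in your medium, usually around 5 mM.
2. Prepare KCl, NaCl and choline chloride at about 1.5, 3, 6, 12.5, 25 and 50 mM added, plus a no-addition reference.
3. Prepare potassium sulfate at half those molarities. It delivers the same potassium without extra chloride.
4. Set up every condition with and without parasites. Apply the salts immediately before challenge and measure lysis after about an hour.
5. Subtract the corresponding parasite-free release, and define killing without added salt as 100%. Omit doses that damage cells on their own.
6. Fit killing = B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B is the bottom plateau, h is the slope and IC50 is the half-inhibitory concentration. Report plateaus and confidence intervals.
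7. Divide each control's IC50 by the KCl value. This is the deciding comparison. Selectivity is supported when the ratios reliably exceed one and both potassium salts have similar potency, even if all the curves meet at high doses.
8. For later single-dose work, use the point of widest separation. With similarly shaped curves, it lies near the geometric mean of the IC50s for KCl and the strongest control.
9. Test the host's role, because the parasites are bathed in salt too. Silence host channels, or pretreat the cells with blockers and wash before challenge.
10. Verify that potassium loss comes before lysis. A thallium flux assay can reveal whether the control salts also dampen channel activation.

Why those salts protect remains unsettled, with channel effects and osmotic effects both possible. The evidence is limited to one parasite and immortalized cells, so your system may need much more potassium or show no control protection. Repeat the series with both controls whenever you change cell type, since their ranking can reverse.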